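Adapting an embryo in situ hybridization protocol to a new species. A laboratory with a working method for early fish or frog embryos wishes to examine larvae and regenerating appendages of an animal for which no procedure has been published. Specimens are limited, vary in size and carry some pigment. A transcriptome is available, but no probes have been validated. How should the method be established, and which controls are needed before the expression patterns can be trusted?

Keep the existing protocol and optimize permeabilization first, using an abundant transcript with a predictable pattern, such as muscle actin.

1. Make sequence-verified DIG probes of 600 to 1,000 bases.
2. Fix overnight in 4% paraformaldehyde and store in methanol. Bleach under light in 1% peroxide, 5% formamide and 0.5× SSC.
3. Compare 10 µg/ml proteinase K for 5, 15 and 30 minutes on size-matched pieces, then postfix. Calibrate on healed regenerates, preserving the fragile blastema. Sealed tissues, like tadpole notochord, may need longer digestion, washes and development than freshly cut ones.
4. Hybridize at 60 to 65°C, lowering the temperature if signal is weak.
5. Include positive, sense and no-probe controls, and require matching patterns from two nonoverlapping probes across several animals.
6. Hybridize some sections and cut one appendage after fixation to reveal wound trapping and poor penetration, which can mimic induction at amputation followed by downregulation.

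If pigment or thickness remains limiting, use sections or HCR with clearing.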